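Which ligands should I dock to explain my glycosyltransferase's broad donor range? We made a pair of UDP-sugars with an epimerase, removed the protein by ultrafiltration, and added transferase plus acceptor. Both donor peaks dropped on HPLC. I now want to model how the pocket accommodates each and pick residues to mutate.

Confirm both donors before docking them. Ultrafiltration can leave active epimerase, which lets a transferase that uses just one donor exhaust the pair. Identify the sugar attached to your acceptor: finding only one epimer suggests that the other was converted first. Also supplement transferase-free filtrate with fresh starting donor and see whether it epimerises over your assay time. Without that imbalance, leftover activity is invisible. Model only donors that yield their corresponding glycoside in reactions demonstrably free of interconversion, or you may explain a flexibility that does not exist.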